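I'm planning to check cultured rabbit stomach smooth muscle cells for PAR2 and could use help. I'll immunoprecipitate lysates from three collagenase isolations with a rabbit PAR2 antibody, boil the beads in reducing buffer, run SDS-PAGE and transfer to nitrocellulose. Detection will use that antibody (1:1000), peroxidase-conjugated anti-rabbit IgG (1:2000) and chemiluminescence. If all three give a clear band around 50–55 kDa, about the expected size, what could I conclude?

The interpretation depends on everything that enters the lane. Boiling the beads in reducing buffer releases the precipitating rabbit antibody along with anything it captured, and splits it into heavy chains of about 50–55 kDa and light chains of about 25 kDa. The anti-rabbit IgG secondary will bind that heavy chain directly. An immunoprecipitation typically uses micrograms of antibody, whereas an endogenous receptor is likely to be recovered in roughly nanogram amounts or less. A strong band at the expected position is therefore likely whether or not the cells contain PAR2. All three isolations would agree because each receives the same antibody.

Cross-reaction with an unrelated rabbit protein is also possible, and using one antibody for both capture and detection would not expose it. However, that requires a recognised protein of about the right size, while the heavy chain is certain to be present. It becomes worth testing only once the IgG signal is removed. Size is weak evidence in any case, since glycosylation makes PAR2 migrate variably and often diffusely.

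The band would therefore allow no conclusion about PAR2. It would most likely be IgG heavy chain, with any real receptor hidden beneath it. An antibody-plus-beads sample without lysate, or a blot probed with secondary alone, should show the same band.

The simplest remedy is to blot lysate or a membrane fraction directly, from well-washed cultures. If enrichment is needed, use a conformation-specific secondary that ignores denatured IgG, a directly labelled primary, or a detection antibody from another species with a cross-adsorbed secondary. Crosslinking the capture antibody to the beads also helps. Include no-lysate and non-immune IgG controls. A band that depends on lysate, is absent from those controls and weakens after PAR2 knockdown would support expression, with RT-PCR providing independent evidence.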